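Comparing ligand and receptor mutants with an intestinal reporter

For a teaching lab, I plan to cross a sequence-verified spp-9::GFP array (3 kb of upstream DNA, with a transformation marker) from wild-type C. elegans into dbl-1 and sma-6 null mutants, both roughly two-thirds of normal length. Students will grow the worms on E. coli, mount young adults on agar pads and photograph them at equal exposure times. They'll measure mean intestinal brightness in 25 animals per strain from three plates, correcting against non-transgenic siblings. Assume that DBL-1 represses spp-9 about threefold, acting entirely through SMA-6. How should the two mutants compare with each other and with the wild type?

I'll start with the pathway. If DBL-1 represses spp-9 entirely through SMA-6, removing either ligand or receptor removes the same repression. Crossing in one array keeps the reporter construct and its approximate copy number the same across strains, so both mutants should brighten similarly.

My main hesitation is body size. Could a smaller intestine look brighter simply because its GFP is packed into less space? That could contribute if production per cell stayed constant as volume fell, although smaller cells generally make less protein too. A thinner intestine also puts less fluorescent material along the light path, which pushes the other way. Even if total GFP were unchanged, two-thirds the length at similar width would raise mean brightness only about 1.5-fold, or somewhat more if the worms are also narrower. That is a fairly extreme assumption, so I expect geometry to shift the ratio by roughly tens of percent without creating or erasing a threefold effect. The mutants are similarly small, so it largely cancels between them.

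I also wonder about gut autofluorescence, which could differ with genotype. Subtracting each strain's non-transgenic siblings deals with that, and it should be modest in young adults.

I expect dbl-1 and sma-6 mutants to be about equally bright, with each roughly three times the wild type after correction, though the measured factor needn't be exactly three. I'd set the common exposure on a mutant so that the brightest intestines remain unsaturated. Matching increases are what the students should expect from a ligand and its receptor acting in one pathway.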